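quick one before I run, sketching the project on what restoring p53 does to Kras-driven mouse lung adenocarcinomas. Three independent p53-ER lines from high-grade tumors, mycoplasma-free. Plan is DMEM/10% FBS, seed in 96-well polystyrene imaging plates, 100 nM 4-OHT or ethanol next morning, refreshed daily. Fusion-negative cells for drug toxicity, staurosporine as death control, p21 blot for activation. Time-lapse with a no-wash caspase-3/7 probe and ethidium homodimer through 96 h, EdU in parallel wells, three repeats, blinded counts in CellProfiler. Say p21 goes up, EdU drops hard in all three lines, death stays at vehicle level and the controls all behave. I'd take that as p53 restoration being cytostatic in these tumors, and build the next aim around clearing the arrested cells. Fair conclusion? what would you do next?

I'll start with what one of these cells is living through when p53 comes back. It is spread on rigid plastic, bathed in serum growth factors, and given fresh glucose every day. Strong adhesion and abundant nutrients feed survival signalling, which can keep it below the threshold for apoptosis even while p53 induces p21. In a lung tumor, the same cell has different matrix contacts, patchier oxygen and nutrients, and immune neighbors. The same p53 signal could kill it there, though labs report mixed results on whether cells that only arrest on plastic die in more tumor-like settings.

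Could I simply be missing death in the dish? Daily feeding can remove loose corpses, but time-lapse with a no-wash probe should catch most cells dying before they detach. Ethidium homodimer also covers membrane rupture without caspase activation, and staurosporine shows that death is detectable. Fading p53 activity seems unlikely with daily 4-OHT and a sharp EdU drop, while the fusion-negative cells address drug toxicity. I would therefore believe the arrest over those 96 hours.

My difficulty is the step from these cultures to these tumors. Three independent lines argue against a clonal quirk, but all three experience the same protective conditions, so their agreement cannot show that the outcome holds elsewhere. That matters because the next aim assumes arrested cells remain in the lung. If they die or are promptly removed by immune cells, there may be little left to clear.

I would run the experiment as planned and read that result as arrest without detectable killing in adherent, serum-fed culture over four days. I am fairly confident of that reading, but see a substantial risk in extending it to tumors. Before committing to the clearance aim, I would add one experiment: restore p53 in established lung tumors, in immunocompetent hosts if feasible, and compare with vehicle for cleaved caspase-3, TUNEL, p21, EdU and tumor burden. Sample within the first day or two, before corpses disappear, and again after a week or two. Build the aim if arrested cells persist.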